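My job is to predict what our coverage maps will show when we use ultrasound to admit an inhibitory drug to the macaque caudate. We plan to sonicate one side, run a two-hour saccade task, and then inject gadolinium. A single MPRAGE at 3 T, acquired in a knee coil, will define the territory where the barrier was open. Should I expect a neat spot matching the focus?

The map will depend on brightness at one moment, and brightness has several sources. Whenever a weak tracer signal sits on strong native contrast, a labelled region can simply resemble a different, unlabelled tissue. Meanwhile, tracer that hasn't left the blood shines without having crossed anything.

On MPRAGE, slightly enhanced caudate moves toward the shade of the white matter beside it. Since leakage is often faint and patchy, I may see a shrunken spot, or nothing. We could then credit a behavioural change to the caudate alone while missing an opening in the putamen. With FLASH, the flatter background would help, but I might count vessels as drug-exposed tissue.

I'd rather map with T1-weighted 3D variable-flip-angle turbo spin echo, or T1-SPACE. Moving blood loses signal along its echo train, so gadolinium lodged in tissue should appear as distinct foci, possibly scattered along the beam. I'll request TR 700 ms, TE about 6.4 ms and 0.5 mm isotropic voxels, and move MPRAGE before the injection for registration. Not every lab finds an improvement, so early sessions will include a post-contrast MPRAGE too, with the order alternated. Before trusting a SPACE map, I'll check that large vessels are dark and the untreated side lacks similar foci.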